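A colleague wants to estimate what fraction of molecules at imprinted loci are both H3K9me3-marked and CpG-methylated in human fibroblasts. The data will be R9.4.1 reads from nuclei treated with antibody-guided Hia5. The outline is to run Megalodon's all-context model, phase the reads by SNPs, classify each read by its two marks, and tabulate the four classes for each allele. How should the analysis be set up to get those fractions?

**Review:** Change the CpG caller before classifying anything. Your fractions depend on correct calls in labelled molecules, and on DNA given 6mA by Hia5 in vitro, this model's single-read CpG accuracy sinks to near chance. Its good genome-wide averages on labelled cell DNA cannot validate individual reads. Nanopolish and nanoHiMe suffer only slightly, so use either. Count log-likelihood ratios of 1.5 or higher as methylated and −1.5 or lower as unmethylated, ignoring those between. Take the 6mA from nanoHiMe's 50-bp windows, then phase and tabulate as planned.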